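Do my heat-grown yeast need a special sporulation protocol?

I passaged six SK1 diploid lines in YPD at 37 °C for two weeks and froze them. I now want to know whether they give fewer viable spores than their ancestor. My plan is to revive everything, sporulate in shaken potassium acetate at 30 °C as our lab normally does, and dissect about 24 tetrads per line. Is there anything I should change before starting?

Your flasks are fine. Liquid acetate becomes a concern when cells must sporulate near their upper temperature limit, around 37 °C for SK1, where acetate plates can yield far more asci. Your lines met that temperature only during vegetative growth. Their meiosis will take place at 30 °C, where SK1 sporulates well in liquid.

Revive the lines and their ancestor together, give them identical pregrowth, and follow your usual protocol with good aeration. Check for four-spored asci, dissect as planned, and compare the fractions of spores that form colonies.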